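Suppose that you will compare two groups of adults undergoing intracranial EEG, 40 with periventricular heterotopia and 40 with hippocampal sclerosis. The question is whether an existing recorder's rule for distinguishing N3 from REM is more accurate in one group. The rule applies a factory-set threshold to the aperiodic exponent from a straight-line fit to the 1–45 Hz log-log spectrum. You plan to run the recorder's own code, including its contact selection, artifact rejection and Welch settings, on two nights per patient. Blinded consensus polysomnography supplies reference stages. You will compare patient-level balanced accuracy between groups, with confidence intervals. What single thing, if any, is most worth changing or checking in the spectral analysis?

What I am estimating is how accurately this recorder's fixed rule works in two patient groups, so a spectral imperfection matters only if it makes me mismeasure that accuracy.

A straight line over 1–45 Hz responds to more than the aperiodic background. Slow waves lift the low end, a spectral knee bends the curve, and interictal discharges add power that varies with sleep stage. Any of these could differ between heterotopia and hippocampal sclerosis. That would trouble me if I were interpreting the exponent physiologically, but here any resulting misclassification is a real error of the device. Fitting a knee or removing spikes would test a rule the recorder doesn't use.

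Contact selection also determines which tissue is sampled, perhaps nodules in one group and sclerotic hippocampus in the other, shifting exponents relative to the factory threshold. Artifact rejection may discard large slow waves or spikes along with noise, and the Welch window smooths the lowest frequencies. Yet I am running the recorder's own code for all three, so these effects belong to the output that patients would actually get. They could explain a group difference without making it spurious.

The reference could mislead me if scorers were influenced by the recorder, but they are blinded. Epileptic activity can make staging harder, though N3 and REM are well separated by scalp slow waves, eye movements and chin tone, and consensus limits individual mistakes. Unequal amounts of the two stages are handled by balanced accuracy, and analysis by patient avoids treating correlated epochs or nights as independent. With 40 per group, the 95% interval on the difference will extend about 0.45 between-patient standard deviations either way, making clear how small a difference I can resolve.

None of this poses an appreciable risk to the stated comparison, whereas improving the spectral analysis would change what is being tested. I would run it unchanged.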